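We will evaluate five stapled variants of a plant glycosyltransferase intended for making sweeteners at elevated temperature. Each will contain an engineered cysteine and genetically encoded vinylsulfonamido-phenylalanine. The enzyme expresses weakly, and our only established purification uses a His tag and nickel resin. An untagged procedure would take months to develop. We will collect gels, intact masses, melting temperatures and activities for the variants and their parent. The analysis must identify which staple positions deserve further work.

The bands in each lane will reflect both the design and its handling. A cysteine that attacks the electrophile in its own chain makes a staple, whereas one that attacks another chain makes a dimer or extends an oligomer. In myoglobin, His tagging with nickel purification can yield more oligomers and so disguise a good site. The cause is unknown and the evidence sparse, so we will treat this as a possibility to test in our enzyme. Ranking sites by their first eluates alone could eliminate a useful one.

**Initial gels.** Because untagged purification would be costly to develop, we will begin with tagged material. Each eluate will run beside the unstapled parent on reducing and nonreducing SDS-PAGE.

**Response to higher bands.** Bands lost on reduction will be assigned to disulfides, and we will adjust the redox conditions. If bands survive reduction, we will try ion exchange on the tagged protein, choosing resin and pH from its isoelectric point and stability. If that fails, we will remove the tag. Oligomers that persist without the tag will prompt gel filtration to isolate monomer, or a change of electrophile or site.

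**Extent of stapling.** We will interpret spectra together with gels, because a lone mass peak can coexist with dimer. Vinylsulfonamide stapling causes no mass change, so we will treat samples with iodoacetamide and count 57 Da for each unreacted cysteine, using the parent to account for native ones. Incompletely stapled designs will be remade with 2 mM chloroacetamido-phenylalanine in the culture before we move the site. That residue staples more completely at good myoglobin sites, though it may not rescue ours. Its closure removes 36 Da.

**Decisions.** Tagged variants that are monomeric and fully stapled will go directly to stability and activity assays. We will reject fully stapled designs that are inadequate in either. Any design whose sole fault is oligomers after nickel will stay on the list until it has been purified another way.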